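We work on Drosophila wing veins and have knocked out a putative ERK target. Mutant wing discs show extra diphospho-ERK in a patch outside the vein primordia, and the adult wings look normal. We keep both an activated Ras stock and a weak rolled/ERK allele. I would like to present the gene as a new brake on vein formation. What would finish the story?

Cross the knockout into both stocks before calling it a brake. Extra phospho-ERK may lie outside the cells or stage that determine veins. Losing a target that both transmits signal and supplies negative feedback could even raise staining while lowering output.

The C. elegans germline shows the risk. There, rskn-1 loss adds phospho-ERK at the gonad loop but suppresses activated Ras and enhances weak ERK. The Ras oocyte defect is associated with another region, early pachytene. This need not carry over to flies, so test it directly.

Score veins in singles and doubles at matched temperatures. Removing a brake should increase Ras-induced extra veins and lessen vein loss in rolled mutants. The opposite pattern means your gene promotes this output.

Next, stain distinguishably marked control and mutant discs together, set exposure on controls, and measure vein and intervein regions separately. Confirm with a downstream ERK readout.

Validate any phosphatase mutant used as a control in the same way. For worm lip-1, even the direction of the germline effect remains disputed.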